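A little tip of C18 resin is supposed to clean up peptides before mass spectrometry. Yet with peptides from immune molecules, it can leave you identifying fewer, probably in part because detergents and polymers come through too and smother their ionization. So a purification can deliver your target together with the very things that hide it.

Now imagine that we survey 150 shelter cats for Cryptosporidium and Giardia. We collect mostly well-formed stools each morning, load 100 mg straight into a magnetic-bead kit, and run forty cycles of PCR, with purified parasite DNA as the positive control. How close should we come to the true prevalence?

Again we are trusting one routine cleanup to stand between dirty material and a delicate detector. Any interfering substance that gets through will depress the signal, and a pure control will never tell you. Our beads are the resin, fecal inhibitors are the detergents, and amplification takes the place of ionization. Expect an underestimate, as lightly infected cats drop out.

With cat feces, direct extraction can inhibit almost every sample, firm stools included. The fix here comes before the beads. In a fume hood, mix each 100 mg with 1 mL of 2:1 chloroform:methanol, spin five minutes, keep all solids, and dry them at 40°C for ten minutes before extracting. DNA yield tends to rise, and you regain three to four cycles. Nearly half may still be strongly inhibited, so spike in control DNA and dilute or repurify delayed extracts before reporting negatives.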